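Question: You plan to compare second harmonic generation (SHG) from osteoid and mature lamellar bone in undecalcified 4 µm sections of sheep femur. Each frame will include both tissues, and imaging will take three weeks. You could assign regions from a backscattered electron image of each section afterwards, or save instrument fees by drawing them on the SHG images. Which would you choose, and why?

Model answer: Laser drift over three weeks matters little, because the tissues being compared share a frame.

The weakness of the cheaper route is that one measurement would both define the groups and compare them. Such a comparison tends to return whatever the observer believed beforehand. Someone expecting packed fibrils to shine most would include the bright surface band in bone, move the mineralization front outward by roughly 8 µm, and report that osteoid is dim.

Choose the electron images. Although evidence is sparse, deep osteoid in these preparations gives more SHG than adjacent bone while having far fewer fibrils, possibly because mineral reduces the signal. Record SHG first, with the gain set on osteoid, and then map mineral on the identical section. Match osteocyte lacunae and ignore the outer edges, since backscatter may miss osteoid. Finally, divide background-subtracted osteoid intensity by that of neighboring bone with similar lamellar orientation, expecting a ratio above one.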